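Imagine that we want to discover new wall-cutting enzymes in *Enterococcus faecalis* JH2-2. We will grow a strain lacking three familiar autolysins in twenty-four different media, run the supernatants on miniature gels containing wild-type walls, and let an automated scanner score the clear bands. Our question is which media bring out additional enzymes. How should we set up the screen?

Think first about what goes into the gel, because every lane shares that choice. This strain can release AtlE and still give you nothing on parental walls. Offer it autoclaved cells of a poorly cross-linked mutant, and you get a band. It is tempting to credit the looser mesh, and that may be right, but cell preparation and renaturation remain possible explanations.

So grow JH2-2 and its Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative to an OD600 around 0.3. Autoclave both, strip half of each with 1 M HCl, and wash. Why only half? In suspension, stripping makes life easier for some enzymes, while AtlE stops digesting altogether.

Now cast equal amounts into four gels. Use wells that hold 20 µL of overnight supernatant, and include positive and negative controls. Give them three full days at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Have the scanner call empty lanes “not detected”, and follow up any medium that yields a band on any of the four substrates.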